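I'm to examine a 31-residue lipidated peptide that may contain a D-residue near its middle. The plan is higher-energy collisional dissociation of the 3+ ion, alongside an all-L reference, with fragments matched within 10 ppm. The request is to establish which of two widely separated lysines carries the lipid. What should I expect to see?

A possible epimer at the lower charge gives me pause, because a setting can yield plenty of fragments without distinguishing stereoisomers. Locating a central D-residue in such a peptide relies on an intensity gain in doubly charged y ions, from cleavage a bond or two beyond it. For unknown reasons, 4+ shows the site and 3+ doesn't.

That blindness may well apply here, but lipid position is read from masses, and inverting a residue changes none. I expect fragments containing the modified lysine to carry the lipid's extra mass, whatever their stereochemistry. I'll run 3+ as planned and assign the attachment from cleavages between the two lysines.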